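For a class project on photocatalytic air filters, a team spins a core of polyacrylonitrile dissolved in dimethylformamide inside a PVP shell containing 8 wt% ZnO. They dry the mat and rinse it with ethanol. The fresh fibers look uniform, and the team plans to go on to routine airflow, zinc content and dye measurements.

When does ZnO in a removable shell threaten airflow?

It does so around uncured silicone, whose fibers can merge into a film on washing. Such fibers should be cured and washed before particles are attached under UV.

Does that concern apply to this core?

It does not. Polyacrylonitrile solidifies as its solvent evaporates, so there is no cure to disturb, and it stays solid in ethanol.

What should the team do next?

They should keep their recipe and measure airflow, retained zinc and dye removal on the rinsed mats as planned.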